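In week-old cultures of embryonic mouse dorsal root ganglion neurons, a drug that protects the axon's periodic actin-spectrin lattice also leaves some stretches bare. The actin stabilizer jasplakinolide at 10 µM, present from 30 minutes beforehand, preserves the roughly 190 nm periodicity of βII-spectrin through 12 hours of nerve growth factor (NGF) withdrawal. Most axon regions stay intact, but some tubulin-positive stretches lose their spectrin staining. Withdrawal alone lowers periodicity without reducing coverage over that period. Periodicity is therefore an incomplete measure of protection. Scoring only stained stretches misses the gaps, while averaging in empty stretches confuses absence with disorder.

1. With another dose, stabilizer or neuron type, check for gaps by treating healthy sister cultures with drug or vehicle for your planned duration. Co-stain βII-spectrin and βIII-tubulin, and compare the fraction of axon length covered by spectrin. Lower coverage with the drug means that periodicity alone will miss part of its effect.

2. In the withdrawal experiment, select axons in the tubulin channel alone, so that those with spectrin gaps stay in the sample. Unbundled distal axons under 700 nm in diameter, from about 3 mm beyond the clustered cell bodies to 40 µm before the tip, are a workable choice. Healthy proximal axons in low-density cultures are less periodic than these, although this could reflect plating rather than position.

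3. Measure coverage in widefield images. Binarize both channels, thin the tubulin mask to centerlines, register it to the spectrin image, and divide the spectrin-positive centerline length by the total. Confirm that tubulin is continuous and in focus across each gap.

4. Measure periodicity separately by STORM super-resolution imaging. One workable method is to bin localizations at 10 nm, autocorrelate 1,900 nm segments, average the curves per axon, and subtract the trough near 95 nm from the peak near 190 nm. State how you handled empty segments.

5. Report both measures against matched vehicle controls, with and without NGF. Normal periodicity with reduced coverage supports preserved order only where spectrin remains detectable.

The cause of the gaps is unknown, and whether lower doses, other stabilizers or other neurons avoid them isn't established. Without the drug, periodicity alone is a reasonable readout for the first 12 hours of withdrawal in these cultures, but prolonged withdrawal leads to cleavage of the partner subunit αII-spectrin and to axon fragmentation. With 10 µM jasplakinolide, expect a mostly preserved lattice with occasional gaps, and measure both coverage and periodicity by default.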